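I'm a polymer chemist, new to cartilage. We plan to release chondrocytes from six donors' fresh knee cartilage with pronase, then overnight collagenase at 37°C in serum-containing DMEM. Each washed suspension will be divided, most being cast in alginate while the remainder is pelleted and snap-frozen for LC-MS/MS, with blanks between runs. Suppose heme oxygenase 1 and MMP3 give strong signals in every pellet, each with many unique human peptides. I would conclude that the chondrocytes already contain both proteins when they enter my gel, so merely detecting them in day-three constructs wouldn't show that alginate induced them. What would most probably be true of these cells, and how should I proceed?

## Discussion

The first issue is whether the signals could come from something other than the cells. Serum supplies abundant bovine protein, and the digestion enzymes are bacterial, but neither would explain many peptides unique to the human proteins. Carryover is usually a small fraction of the preceding signal and would show in the blanks. Strong identifications in all six donors make chance matches negligible.

MMP3 is secreted, so some could be extracellular protein carried along from the tissue. However, digestion removes most matrix, and each wash dilutes soluble material by tenfold or more. A strong remaining signal most likely represents protein in the secretory pathway or bound around the cells, and either would accompany them into the alginate. Heme oxygenase 1 is an intracellular membrane protein and raises little such ambiguity.

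Timing matters next. Stress responsive proteins can accumulate within several hours, while an overnight digestion gives living cells roughly sixteen hours of warmth, serum, matrix fragments and more oxygen than they experienced in cartilage. Both proteins may well be induced during isolation, so the pellets cannot establish their levels in the intact knee. The proposed conclusion, though, concerns only the cells entering the gel. The pellet and the construct come from the same washed suspension, and the minutes needed for pelleting and freezing are too short to generate strong protein signals from nothing. The pellet is therefore the appropriate baseline, whatever caused the expression.

The chondrocytes very probably do contain both proteins at encapsulation, and detection alone on day three would not show induction by alginate. The reasoning is sound, and the experiment can go ahead as planned, with each donor's pellet serving as the starting reference for that donor's constructs.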